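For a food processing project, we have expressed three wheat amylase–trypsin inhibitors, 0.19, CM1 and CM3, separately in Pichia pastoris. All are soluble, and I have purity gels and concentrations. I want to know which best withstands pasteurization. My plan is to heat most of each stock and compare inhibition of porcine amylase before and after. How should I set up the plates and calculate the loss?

A heat-loss measurement arises because unheated protein slows an enzyme and damaged protein slows it less. Your proteins may never supply the first half of that comparison. When made in Pichia, all three can be soluble yet inhibit neither amylase nor trypsin. The reason is unsettled, and insect amylase is not a guaranteed fix.

Find a responsive enzyme before heating anything. Keep amylase only for a preparation that demonstrably inhibits it. Otherwise, try α-glucosidase. Its support is slim and comes from CM3 made in human cells, so treat it as a candidate to validate for each of your proteins.

1. Exchange the proteins into 100 mM phosphate, pH 6.8, removing Tris, imidazole, glycerol and sugars.
2. Prepare yeast α-glucosidase at about 0.1 U/mL in that buffer, adjusting it to give linear rates.
3. Mix 50 µL of enzyme with 50 µL of each dilution of unheated protein, and hold at 37 °C for 10–15 minutes.
4. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and record absorbance at 405 nm for 20 minutes. Stay near or below Km, because excess substrate can hide competitive inhibition.
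5. Subtract no-enzyme slopes and compute I = 1 − (rate with protein / rate with matched buffer).
6. Require a dose response, inhibition by acarbose, and none from a mock Pichia purification. Use this pilot to choose your concentrations.
7. Heat the proteins that pass, cool them, and assay again. Percent activity retained is 100 × IC50(unheated) / IC50(heated). If the curves never reach 50%, use 100 × I(heated) / I(unheated) at one dose in the roughly proportional range.

If an unheated protein fails, try another α-glucosidase source. If nothing responds, these assays cannot rank its heat tolerance. That does not prove it is misfolded, so examine its structure separately, for example by circular dichroism.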